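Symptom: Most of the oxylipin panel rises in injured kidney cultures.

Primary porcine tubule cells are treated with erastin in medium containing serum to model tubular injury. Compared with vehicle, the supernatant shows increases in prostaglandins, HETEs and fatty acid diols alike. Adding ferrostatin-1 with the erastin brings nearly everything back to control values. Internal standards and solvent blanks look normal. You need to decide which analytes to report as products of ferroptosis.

Likely causes: Living cells remove oxylipins supplied by the medium, so killing them can raise many analytes without any release. Separately, ferrostatin-1 can reduce resting prostaglandin synthesis, which makes a return to control values ambiguous. Neither effect has a size you can assume for tubule cells.

Fix: Repeat the three conditions alongside ferrostatin-only wells and cell-free wells, using the same serum and incubation time. Record cell counts and death.

Keep an analyte on the release list only if erastin lifts it above both vehicle and cell-free medium. A solvent blank cannot serve here because it lacks serum.

For each remaining analyte, judge rescue against the ferrostatin-only wells, provided they are quantifiable. Test the erastin-by-ferrostatin interaction by two-way ANOVA on logged values. Look for an erastin fold change that clearly shrinks, to about one, when ferrostatin-1 is present. An unchanged fold increase fits general suppression and leaves the question open.

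If you cannot repeat the run: Describe the concentration changes, and state that reduced basal production and lost consumption remain possible explanations.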